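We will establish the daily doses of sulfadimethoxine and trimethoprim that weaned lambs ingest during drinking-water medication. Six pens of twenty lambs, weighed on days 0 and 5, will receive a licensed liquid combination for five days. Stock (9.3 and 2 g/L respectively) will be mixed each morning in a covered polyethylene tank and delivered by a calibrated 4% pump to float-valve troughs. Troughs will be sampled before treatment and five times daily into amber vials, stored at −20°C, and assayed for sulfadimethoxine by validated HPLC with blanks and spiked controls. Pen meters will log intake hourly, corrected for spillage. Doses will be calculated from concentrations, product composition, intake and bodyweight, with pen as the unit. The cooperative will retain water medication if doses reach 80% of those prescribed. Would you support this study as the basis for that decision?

We want doses for two drugs but are measuring only one, so let's follow both from tank to mouth. Calculating trimethoprim from product composition assumes that the ratio in the bottle survives all the way to the trough. That holds for freely soluble ingredients, and we need to check whether these qualify.

A 4% pump gives nominal trough concentrations of 372 mg/L sulfadimethoxine and 80 mg/L trimethoprim. Trimethoprim dissolves in water to roughly 0.4 g/L, so the trough concentration is comfortable, but the stock holds about five times that limit. Liquid combinations generally keep the sulfonamide dissolved as an alkaline salt and carry trimethoprim in organic cosolvents. Making the stock dilutes those solvents while probably leaving the pH alkaline, where trimethoprim, a weak base, is least soluble. It could therefore crystallise and settle while sulfadimethoxine passes through normally. If only dissolved drug travelled, lambs might receive roughly a fifth of the intended trimethoprim while our calculation reported a full dose.

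Would anything already planned catch this? Daily mixing limits degradation, but precipitation can happen within hours. Pump calibration checks volume, and the spiked controls check only sulfadimethoxine. The licence does not establish solubility at this intermediate strength unless the label specifically covers it.

The other risks look well handled. The covered tank, amber vials and freezing limit losses to light and storage. Hourly metering with spillage correction will reveal poor drinking, and repeated sampling captures dilution by water already in the troughs. The rumen may degrade trimethoprim, but that concerns efficacy and does not affect our measurement of ingestion.

I would support the study with one change, which is to assay trimethoprim directly in the same trough samples, so that each drug faces the 80% threshold on its own measurement. I think precipitation is likely, although its extent depends on the formulation and farm water. As written, the study carries a serious risk of endorsing a system that underdoses one of the two drugs.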